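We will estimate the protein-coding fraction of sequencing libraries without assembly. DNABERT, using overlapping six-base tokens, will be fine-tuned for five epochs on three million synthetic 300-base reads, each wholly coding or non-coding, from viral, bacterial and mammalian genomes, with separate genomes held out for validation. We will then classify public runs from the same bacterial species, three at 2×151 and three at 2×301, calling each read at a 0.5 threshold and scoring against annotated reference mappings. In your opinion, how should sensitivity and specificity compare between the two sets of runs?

The classifier can use codon bias, three-base periodicity and the absence of stop codons, all of which are distributed along a read. Halving the length would be serious if these cues needed the full 300 bases, but 151 bases still span about 50 codons, usually enough for a clear bacterial coding signal. DNABERT accepts shorter inputs with padding masked, so the mismatch should mainly move borderline calls. Shorter reads also cross fewer gene boundaries and avoid the poor tails common in 2×301 runs, offsetting some of the loss.

I expect broadly similar sensitivity and specificity in both sets, with the 2×151 runs probably lower by a few percentage points, as a rough estimate.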